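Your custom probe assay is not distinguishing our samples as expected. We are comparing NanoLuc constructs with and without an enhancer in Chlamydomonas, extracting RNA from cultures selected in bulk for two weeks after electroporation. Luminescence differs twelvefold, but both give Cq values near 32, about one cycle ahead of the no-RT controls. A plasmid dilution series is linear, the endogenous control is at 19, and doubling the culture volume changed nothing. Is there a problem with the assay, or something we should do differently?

The assay is probably working, but your bulk pools are likely mostly cells that silence or lack the reporter, leaving too little NanoLuc cDNA to measure above residual DNA. A one-cycle gap from the no-RT control means roughly half the signal is DNA, and noise at Cq 32 obscures the rest. That background pulls the constructs together, while NanoLuc is sensitive enough to separate them. More culture won't help, since the proportion of expressers stays the same.

I would try the following, in order:

1. Screen before extracting. The fraction expressing varies widely between labs and pooling doesn't always hide differences, so measure yours. Plate for single colonies and assay equal numbers, about 160 per construct to start, normalizing luminescence to chlorophyll. If few express, retest the top five or so from each and extract them separately in log phase. If most express, random clones or independent pools should do.
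2. Remove the DNA, which may include both integrated copies and leftover electroporated plasmid. Treat the RNA with DNase in solution, then clean it up. Aim for no-RT wells that are blank or at least five cycles later than the samples.
3. Increase the target per well. Use the maximum RNA your RT kit allows, often 1 to 2 µg, and keep cDNA to about 10% of the qPCR volume.
4. Improve reverse transcription, since GC-rich transcripts can copy poorly and plasmid standards don't test this step. Use a thermostable enzyme at 50 to 55 °C, and compare your usual priming with a gene-specific primer, including one for the reference.

The quickest test is one bright clone alongside both pools, all DNase treated, with no-RT, water and untransformed controls. If only the clone amplifies well, the pools are simply too dilute in transcript. If it also fails, check the RT and that the amplicon lies within the mature mRNA. Signal in water indicates contamination.

Selected clones don't give a population average, so report their fold change as a comparison of top expressers, alongside the fraction expressing and the bulk luminescence.

If your construct contains an intron, an assay spanning the exon junction is the best fallback. Meanwhile, these Cq values cannot tell you whether the mRNA levels differ, so don't read them as evidence that the enhancer acts on translation.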